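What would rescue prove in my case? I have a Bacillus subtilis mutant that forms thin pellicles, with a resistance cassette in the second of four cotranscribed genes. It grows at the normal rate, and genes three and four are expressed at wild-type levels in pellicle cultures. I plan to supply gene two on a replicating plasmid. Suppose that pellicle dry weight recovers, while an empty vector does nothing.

You could credit gene two. It is reasonable to hesitate when the supplied DNA matches a disrupted site, because the copies may recombine and reactivate neighbouring genes. With polar insertions, a plasmid carrying one gene can bring back the rest of the operon, probably by that route, leaving it unclear which gene produced the rescue.

For that to mislead you, though, the later genes must have lost expression in the first place. Yours are expressed normally under the assay conditions, and the pellicles are thin anyway. Their silence cannot be the defect, and there is none for a crossover to reverse.

Run the standard comparison of wild type, mutant, empty vector and complemented strain, weighing pellicles of the same age. Report recovery as evidence that losing gene two causes the defect.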